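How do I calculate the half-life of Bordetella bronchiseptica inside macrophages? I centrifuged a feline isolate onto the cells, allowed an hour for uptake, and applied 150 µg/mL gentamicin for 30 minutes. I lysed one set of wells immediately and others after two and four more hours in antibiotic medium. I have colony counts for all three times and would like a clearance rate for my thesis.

Normally you would fit log counts against time, but your starting count may consist largely of extracellular survivors, whose later death would mimic clearance. The internal population can be merely 0.01% of the inoculum. Repeat with about 1 mg/mL for the initial half hour. That dose is not established across isolates, so titrate until a full, cell-free inoculum, washed and plated entirely, reliably yields nothing. Infect without centrifuging, and check lactate dehydrogenase release at every harvest, because damaged cells admit drug and also mimic clearance. Fit only times when the macrophages remain intact.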